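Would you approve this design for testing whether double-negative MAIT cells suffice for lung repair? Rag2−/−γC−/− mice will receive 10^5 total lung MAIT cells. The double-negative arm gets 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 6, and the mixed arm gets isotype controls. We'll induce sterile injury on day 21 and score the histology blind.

Not yet checked in this design is the identity of one arm, which is named for what a treatment ought to leave behind. A population that expands after a short exposure to depleting antibody can end up containing the very cells that were targeted.

Both your arms will in fact carry mixed MAIT cells. Equal repair would look like proof that double-negative cells suffice, while unequal repair could reflect conventional T cells growing in the isotype arm.

This course clears conventional contaminants but, for reasons unknown, leaves CD4+, CD8+ and double-negative MAIT cells near their usual proportions. It cannot create your comparison. Sort double-negative MAIT cells for one arm and total MAIT cells for the other, and give both the antibodies as a cleanup. Add antibody-treated hosts without cells, and verify each graft's subsets on day 21 in spare recipients, ruling out masking by leftover antibody.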